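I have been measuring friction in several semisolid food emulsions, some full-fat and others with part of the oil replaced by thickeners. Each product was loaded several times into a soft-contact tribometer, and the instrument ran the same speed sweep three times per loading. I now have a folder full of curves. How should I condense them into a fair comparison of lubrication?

Aim for three mean curves per product, one for each sweep, including the first.

The measurement itself works the emulsion, so later sweeps see altered material. Thickened reduced-fat products can lose proportionally more friction than full-fat ones. Treating the opening sweep as running-in can then nearly erase their difference, while a grand average weakens it.

First, check that temperature, load and rest times matched throughout. Sort the curves by product and sweep number. At every speed, take the mean and standard deviation across fresh loadings within each group. Conclusions about recipes need independently made batches.

Next, give each sweep its own plot against log speed, and compare products there, paying particular attention to the low-speed peak. Express each loading's change at that peak as (μ₁ − μ₃)/μ₁.

Finally, see whether the fall recurs when you put fresh sample on cleaned, used surfaces. If so, permanent wear is not the explanation. Omit sweep 1 only if it reflects conditioning alone, and merge sweeps only if they agree within replicate scatter for every product.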